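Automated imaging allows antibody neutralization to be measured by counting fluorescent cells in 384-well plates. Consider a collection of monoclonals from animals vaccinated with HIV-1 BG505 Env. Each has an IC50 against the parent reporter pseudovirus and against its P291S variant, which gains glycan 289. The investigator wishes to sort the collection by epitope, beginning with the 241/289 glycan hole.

These measurements cannot sort the collection, because P291S defeats C3/V4 antibodies as well as hole antibodies. Image separate 241, 289 and 465 knock-ins alongside C3/V4 mutants, flagging 100 × parent IC50 / mutant IC50 below 50%. Escape at 241 that spares C3/V4 mutants suggests the hole, pending a footprint excluding fusion-peptide binding. Escape at 357–360 or 396 indicates only the C3 region. Within that group, needing glycans 339/392 while tolerating 241 suggests guinea pig-type C3/V4. Escape at 465 with 241 and 289 tolerated suggests C3/465, although this distinction remains unvalidated.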